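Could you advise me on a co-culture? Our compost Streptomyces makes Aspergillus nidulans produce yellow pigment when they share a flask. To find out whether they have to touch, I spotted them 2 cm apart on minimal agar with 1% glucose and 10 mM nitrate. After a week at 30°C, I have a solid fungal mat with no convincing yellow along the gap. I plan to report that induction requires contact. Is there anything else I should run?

Please repeat it with much thinner mycelium first. Your medium supports enough growth to hide a response. The likely explanation is too little inducer per cell, although direct nutrient effects have not been excluded.

Make the bulk agar with 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, leaving out carbon and nitrogen sources. Cut two 15 mm wells per plate, varying the gap between plates. Put your present medium in one and M79 agar in the other. Add 1 µL of fungal spores at 5 × 10⁶/mL to the first and 1 µL of bacterial spores at 5 × 10⁸/mL to the second. Incubate as before, alongside a fungus-only plate to reveal any starvation pigment.

Watch the fine growth leaving the fungal plug. Yellow that appears only towards the bacterium, before they meet, suggests diffusion. Confirm it with the bacterium inside dialysis tubing, expecting a fainter colour. If you see little on the open plates, reduce fungal density further before making any claim about contact.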